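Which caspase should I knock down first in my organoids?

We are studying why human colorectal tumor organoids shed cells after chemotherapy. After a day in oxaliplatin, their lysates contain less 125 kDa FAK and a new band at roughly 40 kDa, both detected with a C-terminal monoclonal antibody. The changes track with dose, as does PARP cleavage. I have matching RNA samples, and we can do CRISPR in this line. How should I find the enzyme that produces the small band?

A C-terminal blot shows which proteins carry an epitope, but it cannot show that one came from another. The FAK gene also encodes FRNK, a roughly 40 kDa protein made from an internal promoter and identical to the end of FAK. Genotoxic stress can turn it on while FAK disappears independently. Both changes could follow dose and accompany PARP cleavage, so there may be no enzyme to find.

Before choosing a caspase or mutating sites, find out whether the band can form without its supposed parent.

1. Locate your epitope and the FRNK transcription unit on the human locus, and use a time course to select a harvest point.
2. Make the key reagent, a FAK knockout targeting an exon well upstream of that unit. Verify the allele and the absence of full-length protein, then add oxaliplatin. If the band appears, it is not a piece of FAK. Avoid shared exons, since losing both proteins tells you nothing about origin.
3. While the clones grow, assay your RNA for the FRNK-specific noncoding first exon, a region found only in FAK, and a region common to both. New FRNK transcription should increase the specific and common signals while leaving FAK's unchanged.
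4. Treat parental organoids with oxaliplatin plus QVD-OPh, checking that PARP cleavage stops. FRNK would remain.
5. Try cotreatment with 0.2 µg/mL actinomycin D or 5 µg/mL cycloheximide, checking that organoids tolerate these fibroblast doses. Either should suppress FRNK, but their effects on apoptosis make this supporting evidence only.
6. If the results point to FRNK, remove its specific noncoding region. That should abolish the band and spare FAK expression.

FAK's decline would then need its own explanation. I cannot predict the outcome in your organoids, because induction varies between lines and caspases really do cut FAK in some settings. If the band requires FAK and caspase activity, with no FRNK induction, start your knockdowns.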